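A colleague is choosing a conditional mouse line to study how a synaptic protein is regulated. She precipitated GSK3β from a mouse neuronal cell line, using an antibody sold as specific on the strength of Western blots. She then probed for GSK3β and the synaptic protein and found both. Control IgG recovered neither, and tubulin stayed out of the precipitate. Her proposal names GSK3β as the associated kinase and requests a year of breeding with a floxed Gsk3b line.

The choice of mouse is premature. Her controls address stickiness and carryover, but all would pass if the antibody also captured native GSK3α and the synaptic protein came with it. Selectivity for denatured protein does not exclude this.

The essential addition is an identical pulldown from GSK3β-knockout cells, run beside the parental line. She should check the antibody's target region against GSK3α, then probe input, IgG and IP lanes for the partner and each kinase with selective antibodies. A faint or blank GSK3α input is no reason to skip that blot, because precipitation concentrates protein. She should also compare the two inputs, since any rise in GSK3α could exaggerate cross-capture in the knockout.

If GSK3α and the partner are lost from the knockout precipitate while staying in its input, recovery depends on GSK3β and her choice is reasonable. If both remain above IgG, either kinase or both could be involved. She should then pull down each tagged kinase separately, at comparable expression, before committing any animals.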